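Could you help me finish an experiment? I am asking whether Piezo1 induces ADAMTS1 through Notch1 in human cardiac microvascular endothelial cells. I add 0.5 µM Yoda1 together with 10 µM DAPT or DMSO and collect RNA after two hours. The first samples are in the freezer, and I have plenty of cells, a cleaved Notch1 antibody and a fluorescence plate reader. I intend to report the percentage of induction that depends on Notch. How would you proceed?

Add a calcium assay and a second inhibitor before interpreting that percentage. Under your conditions, DAPT may take about 30% off the calcium response to Yoda1. A modest fall in ADAMTS1 could therefore occur without Notch, even with a clean cleavage blot and normal basal expression. Almost total loss would be more persuasive.

1. Find out what DAPT does to calcium in your hands, as the evidence is sparse and the mechanism unknown. Give parallel wells 2 µM fura-2-AM for an hour, wash for 30 minutes and read a 60-second baseline. Add Yoda1 and inhibitor together, just as you did for RNA.

2. Subtract the baseline from each 340/380 trace and integrate over one fixed interval that includes the plateau. Take away the area from matching wells without Yoda1. Then calculate the fraction lost as 1 − (area with inhibitor / area with DMSO).

3. Bring in GI254023X at 5 µM. It inhibits ADAM10 and should suppress Notch1 cleavage while sparing entry. Use NOTCH1 knockdown as well, because ADAM10 and γ-secretase both process other proteins. Run the calcium assay on both.

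4. Test each intervention and its control with and without Yoda1. Blot for cleaved Notch1 at 30 minutes, and measure ADAMTS1 at two hours alongside the positive controls HES1, HEY1 and DLL4. Express results relative to the common DMSO control, since inhibitor-only bands may be too faint to divide by.

5. If DAPT lowers calcium, resist correcting the RNA result by that percentage, because the relationship may not be linear. You could titrate Yoda1 down to the same calcium response and compare induction, although this control has not been validated.

6. Conclude that Notch1 contributes if GI254023X and knockdown reduce induction with calcium intact. If both suppress cleaved Notch1 but only DAPT affects ADAMTS1, suspect the weaker calcium signal. Should you end up with just a small DAPT effect, report it with reduced entry as a possible explanation.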